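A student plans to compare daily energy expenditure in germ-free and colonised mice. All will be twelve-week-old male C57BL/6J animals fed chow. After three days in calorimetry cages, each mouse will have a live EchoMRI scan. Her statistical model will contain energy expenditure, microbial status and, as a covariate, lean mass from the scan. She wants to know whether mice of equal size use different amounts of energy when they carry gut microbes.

**1. When does scanning germ-free mice lead to an unsafe conclusion?**

It does so when the conclusion rests on their fat readings. These drop by anything from a twentieth to a half after the mouse is killed and its enlarged caecum taken out, and the values before and after correlate poorly. A study of adiposity should therefore default to fat depots dissected and weighed by someone blinded to group.

**2. Does that problem reach this student's model?**

No, because lean mass is the only number she takes from the scanner. Lean readings also drop after caecum removal, by up to a tenth, but they do so fairly consistently in both groups. The live value therefore remains a workable measure of size. Total body weight would be a poorer choice, since the caecum makes up about a tenth of it in a germ-free mouse.

**3. How should she proceed?**

She should scan the mice alive as planned and fit energy expenditure = intercept + group effect + slope × lean mass. The group effect answers her question, so she can go ahead without dissecting any fat.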